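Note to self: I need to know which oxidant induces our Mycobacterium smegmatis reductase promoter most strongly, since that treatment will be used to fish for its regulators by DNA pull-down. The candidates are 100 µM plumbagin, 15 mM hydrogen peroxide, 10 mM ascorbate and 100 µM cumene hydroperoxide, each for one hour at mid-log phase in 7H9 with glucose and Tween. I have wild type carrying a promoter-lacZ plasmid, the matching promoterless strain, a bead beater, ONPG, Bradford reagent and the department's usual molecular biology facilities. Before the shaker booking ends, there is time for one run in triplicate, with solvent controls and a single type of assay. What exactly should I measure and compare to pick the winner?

The winner will be used to fish for promoter regulators, so what I need to rank is transcription. The obvious readout is ONPG hydrolysis per milligram of protein, minus the promoterless background. That requires cells to translate lacZ and keep the enzyme active during an hour in four chemically different treatments.

Those treatments are far from equally harsh. Peroxide at 15 mM could stall translation and damage proteins, while 100 µM cumene hydroperoxide may leave synthesis largely intact. Plumbagin keeps cycling, and 10 mM ascorbate can drive metal-dependent oxidation. A strongly induced promoter could therefore yield little active enzyme under one treatment and lose to a weaker inducer. Bradford normalization wouldn't correct this, since most protein predates exposure, and the promoterless strain reveals background but not lost reporter output.

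Other worries seem smaller. Solvent effects are covered by matched controls. Bead beating should break all samples similarly, and washing would remove most colored or reducing carryover, although it cannot restore enzyme that was never made. Catalase may consume the peroxide early, but I am choosing among these treatments at one hour, so that decay is part of what I am comparing.

Measuring RNA removes the dependence on translation and enzyme survival, and the bead beater and ordinary departmental equipment suffice. Stress may alter message stability, but transcript abundance remains closer to my question. Using the chromosomal gene also avoids any effect of plasmid copy number.

I will run RT-qPCR for the native reductase transcript on three independent cultures per condition, stabilizing RNA immediately at one hour and treating it with DNase. I will normalize to sigA and choose the largest mean fold increase over the matching solvent control. My two checks will be reactions without reverse transcriptase and confirmation that sigA stays reasonably steady at equal RNA input. I am fairly confident this ranks induction better than ONPG, though triplicates may not separate close contenders.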